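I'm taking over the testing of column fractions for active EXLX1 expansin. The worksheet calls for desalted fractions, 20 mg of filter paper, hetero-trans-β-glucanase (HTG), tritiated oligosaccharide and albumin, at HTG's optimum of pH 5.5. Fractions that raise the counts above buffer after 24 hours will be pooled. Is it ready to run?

I'll be selecting on an increase, while the worksheet is tuned for the baseline reaction. An enzyme at its peak isn't necessarily responsive to a helper, and a screen with no response rejects everything.

For EXLX1 and HTG, pH 5.5 is just such a blind spot, though no one knows why. I could pour the active peak away, so it isn't ready.

I'll start from pH 4.5, where stimulation is greatest. First I'll compare known good expansin with buffer at 4.5, 5.5, 6 and 6.8, expecting moderate gains at the last two, and keep the pH with the best repeatable ratio after blank subtraction. The bovine serum albumin stays, at 0.33 mg/ml, or any protein-rich fraction might look active. Before pooling, I'll retest the positives with extra albumin, which real expansin stimulation survives.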